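A negative autometallography stain does not predict a blank metal map

When locating metals in tissue, it is tempting to let a sensitive stain choose which cases get elemental mapping. In paraffin sections of adult human locus ceruleus, this undercounts positive cases. Autometallography (AMG) is more sensitive than laser ablation ICP-MS, yet roughly half or more of AMG-negative cases show silver, mercury or bismuth on ablation maps, most often silver. The reverse can also happen, with stained cases mapping none of the three.

One possible explanation for map-only cases is chemical form, since AMG develops only certain inorganic deposits while ablation measures the element in any form. Stain-only cases may hold deposits below the ablation detection limit. Alternatively, the disagreement may come from differences in sampling, resolution and scoring. Metal varies between neurons and between sides, and diffuse metal could map without any neuron having enough grains to score positive.

To learn which cases contain these metals, run both methods regardless of either result. Use adjacent sections, locate the nucleus on the stained one, and compare the same side. To check your own material, add about six AMG-negative cases to an ablation run. Contamination or interference could add silver signal, so include a processing blank and measure both silver-107 and silver-109. Signal that follows the anatomy and exceeds the blank, with the natural isotope ratio for silver, means AMG screening misses metal. Signal in the blank, only at edges or with the wrong ratio suggests artefact. Six negative maps with a working positive control suggest that fewer than half of your AMG-negative cases would map positive, but allow rarer misses.

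When both methods are positive, the maps give only candidates for the metal in the grains. Even if silver alone maps, the grains could contain mercury below the mapping limit. Before attributing them to silver, remove silver from an adjacent section with potassium cyanide, under cyanide safety procedures, and repeat the stain. Loss of grains supports silver, while persistence points to mercury or bismuth.

The rate is a rough guide for adult autopsy locus ceruleus. Don't assume that it carries over to other regions, frozen tissue, other laboratories or differently exposed populations.

AMG alone remains suitable for showing which cells or people have stainable deposits. Mapping only stained cases is reasonable for listing candidate metals in those cases. But if the question is who carries these metals, or how many do, use neither method to screen for the other.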